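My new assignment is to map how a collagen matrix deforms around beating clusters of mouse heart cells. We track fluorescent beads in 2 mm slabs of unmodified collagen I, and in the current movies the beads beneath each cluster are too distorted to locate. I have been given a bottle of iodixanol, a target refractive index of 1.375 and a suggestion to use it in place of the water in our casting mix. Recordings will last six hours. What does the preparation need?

First I need the dose: (1.375 − 1.335) / 0.0016 gives 25% w/v. That rules out the suggested swap. Iodixanol inhibits collagen fibril assembly, and even 3% can keep a neutralized mix liquid at 37°C. The collagen recovers once the iodixanol is removed, so the order of addition is what I must change.

Covalently crosslinking a modified collagen would permit premixing, but I want deformation in a fibrillar network and could not count on getting one. I will therefore neutralize on ice at 1x salt, add beads and clusters in iodixanol-free medium, and warm for 30–60 minutes until the slab is cloudy and firm. Afterward it goes under isotonic 25% iodixanol medium, replaced two or three times. Diffusion through 2 mm should take roughly four hours, and the recording bath must contain iodixanol too.

Whether soaking alters existing fibrils is unknown, which matters for mechanics. I will run rheometry on untreated, soaked and premixed cell-free samples, confirm that soaked slabs last six hours, and then check that the clusters stay alive and beating.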